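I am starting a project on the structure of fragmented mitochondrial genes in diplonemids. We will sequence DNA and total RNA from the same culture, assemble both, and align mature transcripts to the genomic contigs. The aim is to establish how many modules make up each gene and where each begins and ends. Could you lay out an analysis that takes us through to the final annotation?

The boundaries you want are just where these organisms often concentrate A-to-I and C-to-U editing. Aligners read those edits as mismatches, so an unaligned stretch does not establish another module. In *Hemistasia phaeocysticola* cox1, some such stretches fit a neighbour's genomic flank, and the likeliest reading is that they are its edited end. For your genes, judge each gap separately.

1. Align normally. If only appended uridines and the poly(A) tail remain, accept that transcript's map.

2. At every other gap, retrieve the genomic sequence beyond the end of the upstream module and before the start of the downstream one, in transcript orientation.

3. Continue both alignments into those flanks. This step matters most. Accept cDNA G at genomic A, cDNA T at genomic C, and known DNA variants, while penalising other differences. Allow up to about 50 additional Ts for uridines appended to the upstream module.

4. Put many shuffled copies of each flank through the identical procedure, since relaxed matching improves accidental fits too. Where the real flank is clearly superior, make extension your working model.

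5. Inspect the DNA reads at each substituted position, and exclude genomic variants before recording editing sites.

6. Require more than alignment for stretches of only several nucleotides. They may fail the control whatever their origin, and they match elsewhere by chance. A mistaken merger would delete a real module and create false editing sites. Look in the neighbours' unspliced precursors for an edited copy between the module body and its untrimmed flank. Finding one supports extension. Finding none leaves the question open, as editing might come after trimming.

7. Keep unresolved stretches unassigned, and search all contigs and raw DNA reads with the same tolerance. For a long stretch that fits neither flank, look for a missing module, including on chromosomes you may not have sampled.

8. Enter a separate module in the final annotation when the stretch matches its own locus uniquely and has a precursor of its own.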